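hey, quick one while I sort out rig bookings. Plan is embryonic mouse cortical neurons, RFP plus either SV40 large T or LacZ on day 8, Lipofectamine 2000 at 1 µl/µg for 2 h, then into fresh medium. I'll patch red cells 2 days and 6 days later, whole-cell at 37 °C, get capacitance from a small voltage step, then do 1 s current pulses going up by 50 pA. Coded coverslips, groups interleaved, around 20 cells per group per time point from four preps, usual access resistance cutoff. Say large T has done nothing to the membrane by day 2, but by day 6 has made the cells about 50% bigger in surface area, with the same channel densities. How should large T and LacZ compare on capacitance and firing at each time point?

Capacitance tracks membrane area, at roughly 1 µF/cm². If channel densities stay the same, total resting conductance scales with area too, so 50% more membrane gives 1.5 times the capacitance and two-thirds the input resistance. Those cancel in the time constant. Resting potential and voltage threshold shouldn't move much either, since the balance of channels is unchanged. The bigger cell just needs more current to reach the same voltage.

Both groups will mature between your two time points and both get the same transfection, so compare each with its same-day control. A voltage step undercounts distant dendrites somewhat, but a difference this large should still show with 20 cells per group. As a rough illustration, if LacZ cells are 60 pF and start firing at 100 pA, the enlarged cells would be about 90 pF and start at 150 pA, one of your steps later.

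So on day 2, capacitance and firing should be indistinguishable between groups. On day 6, large T cells should have about 50% higher capacitance and need about 50% more current to start firing. Their firing curve will be shifted right and shallower, with fewer spikes for a given pulse over the rising range, but similar spike shape and maximum rate if you drive them hard enough. Plot firing against pA/pF and the two groups should roughly overlap.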